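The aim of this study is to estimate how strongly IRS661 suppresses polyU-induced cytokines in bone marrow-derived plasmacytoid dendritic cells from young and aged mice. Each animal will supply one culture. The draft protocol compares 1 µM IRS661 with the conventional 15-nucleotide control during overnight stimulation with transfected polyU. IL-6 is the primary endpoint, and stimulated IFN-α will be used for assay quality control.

The primary endpoint is IL-6, which the proposed 15-mer can increase while appearing inert on stimulated IFN-α. An active control could therefore pass quality control and inflate estimated suppression. This concern rests on one laboratory's work, so control activity will be assessed directly in each age group.

We will substitute an equimolar, fully phosphorothioated 20-mer scramble of IRS661, designed without the inhibitory motif, CpGs or guanine runs. Vehicle, scramble and antagonist will each be tested with medium, transfection reagent and complexed polyU. Both cytokines will be measured throughout.

Acceptance will require baseline secretion in agonist-free scramble wells and a stimulated scramble-to-vehicle ratio near one for each cytokine. The ratio's confidence interval must be narrow relative to the effect sought. A stimulatory scramble will be replaced, and an inhibitory one will be titrated down alongside IRS661 and retested.

For each mouse, suppression will equal 1 − (antagonist − baseline)/(stimulated vehicle − baseline), where baseline is unstimulated vehicle. We will repeat this calculation against the stimulated scramble and resolve any disagreement before comparing ages.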